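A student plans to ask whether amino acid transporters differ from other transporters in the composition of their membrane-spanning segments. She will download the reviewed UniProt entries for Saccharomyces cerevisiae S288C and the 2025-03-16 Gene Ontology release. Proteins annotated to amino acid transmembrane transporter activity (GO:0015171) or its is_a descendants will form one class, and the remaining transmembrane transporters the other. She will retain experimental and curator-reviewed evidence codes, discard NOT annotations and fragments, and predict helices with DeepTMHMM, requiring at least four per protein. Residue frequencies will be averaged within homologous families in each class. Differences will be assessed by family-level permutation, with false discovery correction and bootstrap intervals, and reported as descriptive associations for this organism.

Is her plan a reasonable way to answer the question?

Shared ancestry is the most obvious way this comparison could mislead. Many yeast amino acid permeases are close relatives, so counting them separately could make one family's composition look like a general property of amino acid transport. Averaging within families and permuting at that level addresses this. Some families, such as the major facilitators, can contribute to both classes, but keeping those contributions linked during resampling is part of carrying out a family-level analysis. The modest number of families will limit power, which her intervals should make apparent.

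The class definitions also look defensible. Following is_a descendants captures specific amino acid transport activities without drawing in proteins that merely regulate them. Removing NOT annotations avoids counting explicit negatives as positives, and fixing the ontology release makes the grouping traceable. Some amino acid transporters may lack the relevant annotation and fall into the comparison class, but this should be limited in such a well-curated organism and would most likely weaken a difference.

Helix prediction introduces uncertainty at segment boundaries and may miss unusual helices, including those of mitochondrial carriers. However, the same method applies to both classes, and the four-helix requirement defines an explicit population of predicted multipass proteins while excluding many accessory subunits. Her result will describe that population. Using frequencies also prevents longer proteins from dominating simply because they contain more residues.

Finally, residue frequencies sum to one, so enrichment of one residue forces depletion elsewhere, and differences may reflect fold or membrane location as well as substrate. These points would matter greatly if she claimed that particular residues cause amino acid selectivity. She proposes only descriptive associations within one organism, with correction for testing multiple residues, so they do not undermine her question.

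I am fairly confident that the plan is reasonable, and she should go ahead as planned. The main remaining risk is an inconclusive result from having few independent families, which reflects the available biology.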